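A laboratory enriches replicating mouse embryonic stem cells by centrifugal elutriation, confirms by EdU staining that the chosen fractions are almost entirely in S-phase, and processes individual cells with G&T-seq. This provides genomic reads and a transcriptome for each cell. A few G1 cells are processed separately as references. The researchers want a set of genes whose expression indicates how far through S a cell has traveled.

Replication doubles each region's copy number. Binned DNA counts divided by G1 reference counts therefore have two levels, which a two-state hidden Markov model separates. It follows that progress equals 100 × replicated bins / analyzed bins.

Seurat's default scores instead subtract coarsely matched controls from human tumor markers. Nothing centers these differences on zero, so the double-negative class, G1, can exceed half the cells rather than the expected quarter.

Expression patterns also depend on the cell system. Therefore, regress log expression smoothly on measured progress, between 10% and 90%, and choose the significant genes as this line's markers.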